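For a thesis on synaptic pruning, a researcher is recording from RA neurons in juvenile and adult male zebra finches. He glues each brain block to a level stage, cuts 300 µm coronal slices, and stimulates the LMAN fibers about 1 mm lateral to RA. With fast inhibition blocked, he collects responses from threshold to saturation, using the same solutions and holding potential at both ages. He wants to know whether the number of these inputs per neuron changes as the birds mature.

**1. Does he need to change how he cuts the tissue?**

No. Counts fall artificially when axons leave the slice between the electrode and the recorded cell. That is a concern for HVC axons in straight parasagittal slices, even though HVC and RA lie similarly far from the midline. For that pathway, one mounts the hemisphere dorsal side down on a ramp of about 26° and, because the evidence is slight, checks that maximal currents increase.

Here the fibers come from LMAN and approach RA from the side. Coronal slices with lateral stimulation are already the appropriate preparation. The HVC angle has no bearing on them, so he should continue with his level stage.

**2. How should he turn his recordings into counts?**

First, he finds intensities at which 25–75% of trials fail and averages the successes to obtain each single-fiber current. Second, he accepts a maximal current only if tripling the stimulus produces no further growth. Third, he calculates the mean single-fiber current separately for each age, since individual connections may change in strength. Fourth, he divides each cell's maximal current by the mean for its age.

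Finally, he calculates the ratio of single-fiber to maximal current within each cell, averages those ratios for each age, and takes the inverse. This should broadly agree with the first estimate.

**3. What could he conclude if adults had lower counts?**

He could give the usual interpretation, that RA neurons have fewer functional LMAN inputs in adulthood. His comparison should account for cells sharing a bird, and slice selection and electrode placement should be consistent across ages. As with any slice estimate of this kind, the counts assume linear summation and are lower bounds. Those ordinary limits belong in the thesis, but they give him no reason to repeat the work in another plane.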